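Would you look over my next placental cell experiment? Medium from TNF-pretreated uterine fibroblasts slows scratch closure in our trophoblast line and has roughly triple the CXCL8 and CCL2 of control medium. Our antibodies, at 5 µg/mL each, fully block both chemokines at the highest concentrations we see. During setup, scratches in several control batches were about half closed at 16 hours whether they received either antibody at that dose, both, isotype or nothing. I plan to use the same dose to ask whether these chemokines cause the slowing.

Go ahead with 5 µg/mL of each. Saturation causes trouble when trophoblasts rely on baseline CXCL8 or CCL2, because stripping the chemokines away then slows migration and masks any benefit of removing the excess. That would show up as slower closure in control medium with antibody. Your controls were unaffected by full blockade, singly and together, at a time when the scratches were open enough to reveal a difference. One saturating dose is therefore a reasonable test for your line.

1. Prepare independent pairs of treated and control media, and check that their chemokine concentrations fall within the range your antibodies cover.
2. Divide each medium among anti-CXCL8, anti-CCL2, both antibodies and isotype. Use 5 µg/mL isotype for the single antibodies and 10 µg/mL for the pair. Add a serum positive control to each plate.
3. Preincubate the media with antibody as you did during setup, then apply them to freshly scratched monolayers. Photograph the same fields at 0 and 16 hours, and measure percentage closure with the labels hidden.
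4. Average the replicate wells within each batch. Calculate the fraction recovered as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype).
5. Report that fraction for each antibody condition, with its uncertainty across batches and the underlying closure values.

Recovery near 1 with a single antibody means that blocking that chemokine is enough to reverse the delay. Greater recovery with the pair than with either alone suggests that both contribute. Partial recovery with the pair leaves room for another mediator.

If the treated wells consistently remain slow, accept that blocking these two chemokines does not restore closure in your system, and investigate other components of the medium, including any TNF carried over from pretreatment.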